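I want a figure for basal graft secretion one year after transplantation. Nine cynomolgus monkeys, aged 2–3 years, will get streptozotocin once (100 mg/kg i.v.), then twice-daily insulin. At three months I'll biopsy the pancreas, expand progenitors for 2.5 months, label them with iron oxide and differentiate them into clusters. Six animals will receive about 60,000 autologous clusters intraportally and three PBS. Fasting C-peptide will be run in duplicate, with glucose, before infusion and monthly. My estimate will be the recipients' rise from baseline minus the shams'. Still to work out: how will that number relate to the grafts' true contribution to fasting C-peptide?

I am subtracting the shams' change on the assumption that the native pancreas would change equally in both groups, so I first wonder about regeneration. These monkeys are young, but 100 mg/kg streptozotocin generally produces severe, lasting diabetes in cynomolgus monkeys, and primate beta cells regenerate poorly. The baseline also comes about five and a half months after dosing, by which time recovery from sublethal injury should have appeared. Any later drift shared by the groups is removed by the subtraction, provided the shams have the same biopsy and insulin policy.

What might fail to cancel? A working graft changes the conditions around the surviving native cells. Better glucose control could relieve glucotoxicity and raise their output, making me overestimate the graft. Lower fasting glucose could instead reduce their stimulation, making me underestimate it. To matter, either change would have to be a sizeable fraction of the graft's output. If baseline C-peptide is near the assay floor, as I would expect, there is little native secretion to suppress and little surviving tissue to rescue. I would worry only if the baseline were substantial or the recipients' rise were tiny, and the planned measurements will show both.

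I also consider the injected insulin. It contains no C-peptide, so it adds nothing to the reading, although it can lower secretion by lowering glucose. A consistent interval between the last dose and sampling, together with the paired glucose values, should keep that effect small and interpretable.

I therefore expect the recipients' rise minus the shams' to be a reasonable estimate of the grafts' true contribution to fasting C-peptide at one year, with no large systematic bias in either direction. I would report it as a concentration attributable to the grafts at the observed fasting glucose, alongside the baseline values and the sham trajectory.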